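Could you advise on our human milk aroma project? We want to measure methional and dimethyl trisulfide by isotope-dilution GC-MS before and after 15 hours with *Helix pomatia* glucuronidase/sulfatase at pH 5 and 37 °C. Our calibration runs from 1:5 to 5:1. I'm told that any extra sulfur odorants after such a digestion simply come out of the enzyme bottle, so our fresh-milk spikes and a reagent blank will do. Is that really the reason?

That explanation is possible, but it isn't settled. In healthy adult urine, both compounds typically increase ten- to fifteenfold with this treatment, though neither has an obvious site for conjugation. They might come from the preparation, or they might form in side reactions. An increase could occur in milk too, so take your spikes from milk measurements. Subtracting a blank cannot rescue a reading beyond calibration.

1. Divide one milk sample into fresh, enzyme-treated and enzyme-free incubated portions. Incubate enzyme in buffer as well.
2. Quantify both targets in all four, changing the spike and repeating wherever the ratio falls outside 1:5 to 5:1.
3. If the blank is high, subtract it or switch enzyme. If milk rises without enzyme, correct for that or incubate for less time. If only treated milk rises, no correction is needed.
4. Begin the series with a treated-milk spike equal to the pilot's treated concentration multiplied by the milk aliquot volume.

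Keep your existing spikes for fresh milk, and describe any increase as material released or formed by treatment.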